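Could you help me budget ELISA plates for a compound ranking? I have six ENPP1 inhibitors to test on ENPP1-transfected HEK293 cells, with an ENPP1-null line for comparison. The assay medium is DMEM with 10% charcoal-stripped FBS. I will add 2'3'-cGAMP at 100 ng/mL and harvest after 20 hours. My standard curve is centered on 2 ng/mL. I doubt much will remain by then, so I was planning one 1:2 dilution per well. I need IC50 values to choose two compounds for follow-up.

Budget for several dilutions, because 1:2 will probably put your most informative wells off the curve. Although charcoal stripping is aimed at small molecules, stripped FBS can lack the cGAMP-degrading activity of ordinary FBS. Expect null cells and fully inhibited transfectants to leave close to 100 ng/mL. Saturated readings would flatten the upper plateau and distort your IC50 values.

1. Test your serum lot overnight without cells. This stability has been reported for just one commercial product.
2. Wash off the growth medium, add assay medium, and give the inhibitors 30 minutes before adding cGAMP. Include cell-free wells and save time-zero samples.
3. Dilute time-zero, cell-free and null-line samples 1:50, since 100 divided by 2 is 50.
4. Read transfectants at 1:50 too, adding 1:10 and 1:2 for vehicle and partly inhibited wells.
5. Divide each final concentration by its starting value to obtain recovery. Cell-dependent loss is 1 − (recovery with cells/recovery without cells).
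6. Fit that loss against log inhibitor concentration and rank the IC50 values. Complete inhibition should bring recovery near that of the null line.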